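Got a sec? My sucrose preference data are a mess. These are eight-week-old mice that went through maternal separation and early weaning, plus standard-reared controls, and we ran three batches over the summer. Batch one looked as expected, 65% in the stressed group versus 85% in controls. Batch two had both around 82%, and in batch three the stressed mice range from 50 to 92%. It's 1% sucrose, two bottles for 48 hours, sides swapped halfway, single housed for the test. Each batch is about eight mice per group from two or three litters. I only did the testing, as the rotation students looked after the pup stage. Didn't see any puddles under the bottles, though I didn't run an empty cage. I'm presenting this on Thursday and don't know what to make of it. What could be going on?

My best bet is that the batches had different experiences as pups, with litter effects magnifying the difference. Your controls look steady, at least in the first two batches, which points more to the stress treatment than to your testing.

1. Pup care may have varied between students. Shorter or missed separations, different warmth, later weaning or extra soft food could all weaken the effect. Ask each student what they actually did, and compare logs and weaning weights. Heavier stressed pups in batch two would support this. Next time, use one written protocol with a daily log.
2. Two or three litters per group is really an n of two or three, so batch one could itself be the lucky result. Plot every mouse, colored by litter and marked by sex. If batch three splits by litter, you have a litter or litter-specific care effect. Aim for eight or more litters per group, testing one or two mice per sex from each.
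3. Side bias or bottle trouble could explain the scatter. A mouse that sticks to one side scores about 50% after a swap, so check each day separately if you have the weights. Look for implausible total intakes too, because bedding hides drips. This week, run the same bottles on two or three empty cages for 48 hours. In future, give two or three days of habituation to single housing and two water bottles, then test for four days with daily swaps and fresh sucrose.

For Thursday, show all three batches side by side with individual mice and litter means, without pooling them or dropping batch two. I'd say that preference was reduced in one batch, unchanged in another and variable in the third, so the effect isn't yet established, and then show your checks. Sucrose preference is often inconsistent after early-life stress in mice, so add a second measure, such as the splash test, to the next cohort.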